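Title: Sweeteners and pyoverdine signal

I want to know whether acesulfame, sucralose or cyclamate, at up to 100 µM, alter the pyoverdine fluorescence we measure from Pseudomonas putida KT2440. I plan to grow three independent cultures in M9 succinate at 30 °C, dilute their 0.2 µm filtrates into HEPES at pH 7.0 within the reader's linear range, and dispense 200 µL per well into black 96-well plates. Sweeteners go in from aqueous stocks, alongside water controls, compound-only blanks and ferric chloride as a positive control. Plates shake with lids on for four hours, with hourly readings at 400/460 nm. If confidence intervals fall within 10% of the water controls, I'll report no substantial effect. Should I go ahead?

After dilution we probably have roughly 0.1 to a few micromolar pyoverdine, so 100 µM sweetener is in large excess and will not be used up by binding. That excess does make impurities worth considering, because iron quenches pyoverdine at about one to one. The top dose is roughly 20 to 40 mg/L, and even 10 parts per million of iron in the powder would add under 10 nM. That should be a small fraction of the pigment, while iron from the buffer is shared with the water controls.

Optical interference also looks unlikely. Acesulfame absorbs near 230 nm, and none of the three absorbs appreciably at 400 or 460 nm, so they should not screen the light. Compound-only blanks cover fluorescent contaminants. Pyoverdine is sensitive to pH, but we are setting 0.1 mM additive against presumably tens of millimolar HEPES, so any shift should be tiny.

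Over four hours, lidded wells might lose a few microlitres out of 200, and five brief readings should cause little bleaching. The water controls experience both. Collisional quenching is effectively immediate and simple binding usually takes seconds to minutes, so the window is generous. Ferric chloride hydrolyses at pH 7 and can precipitate with phosphate carried over from M9, but pyoverdine binds iron very tightly and little is needed, so we should still see clear quenching. Filtration removes the cells, which keeps growth and new pigment production from confusing a question about the measured signal.

I am fairly confident that none of these risks is large enough to mislead you, so go ahead as planned. Intervals within 10% of the controls would support no substantial effect on filtrate fluorescence at these concentrations.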